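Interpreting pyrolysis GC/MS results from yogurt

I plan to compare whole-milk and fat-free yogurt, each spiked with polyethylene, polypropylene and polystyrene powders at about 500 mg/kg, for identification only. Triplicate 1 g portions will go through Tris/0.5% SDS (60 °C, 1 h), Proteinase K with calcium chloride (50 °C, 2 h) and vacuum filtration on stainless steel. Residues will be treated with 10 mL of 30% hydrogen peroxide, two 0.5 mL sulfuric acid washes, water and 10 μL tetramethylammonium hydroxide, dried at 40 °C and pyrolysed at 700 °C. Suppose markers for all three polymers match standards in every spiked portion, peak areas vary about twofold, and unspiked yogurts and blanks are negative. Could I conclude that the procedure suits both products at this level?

Each portion contains about 500 μg of polymer at that spike level, whereas pyrolysis GC/MS typically needs roughly a microgram or a few for identification. Filtration losses or chemical attack would therefore have to remove around 99% to erase the signal. These three polymers resist detergent, protease and peroxide at mild temperatures, and brief acid washes should affect little beyond their surfaces, even for polystyrene. Your matching markers in every portion confirm that enough survives, and twofold variation is small against that margin.

The other plausible risk is fat mimicking polyethylene. Whole-milk yogurt brings roughly 35 mg per portion, about seventy times the spike, so a small fraction escaping clean-up could yield interfering alkenes. However, that would also happen in the unspiked whole-milk yogurt, which is negative. The negative blanks likewise argue against contamination from reagents or equipment.

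Yes, you could conclude that the procedure suits identification of these polyethylene, polypropylene and polystyrene powders in both yogurts at about 500 mg/kg. The variation in peak area is unsurprising for subsampled powders and does not weaken that qualitative claim.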